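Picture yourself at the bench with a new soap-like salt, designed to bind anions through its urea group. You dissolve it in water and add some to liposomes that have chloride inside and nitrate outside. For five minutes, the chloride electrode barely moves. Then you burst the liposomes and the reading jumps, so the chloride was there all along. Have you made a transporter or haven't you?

Retest it from DMSO before you answer. Self-associating amphiphiles can transport from that solvent while showing nothing from plain water, so make it your default. Add a 5 mM stock directly, working upward from 10 mol% alongside matched blanks.

Mostly aqueous stocks sometimes succeed: in pH-gradient assays, certain salts do equally well from 95:5 water/ethanol. We don't know why, and findings vary among labs. So compare solvents yourself, with the same dose and liposomes, and always tell your reader the stock solvent and concentration.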